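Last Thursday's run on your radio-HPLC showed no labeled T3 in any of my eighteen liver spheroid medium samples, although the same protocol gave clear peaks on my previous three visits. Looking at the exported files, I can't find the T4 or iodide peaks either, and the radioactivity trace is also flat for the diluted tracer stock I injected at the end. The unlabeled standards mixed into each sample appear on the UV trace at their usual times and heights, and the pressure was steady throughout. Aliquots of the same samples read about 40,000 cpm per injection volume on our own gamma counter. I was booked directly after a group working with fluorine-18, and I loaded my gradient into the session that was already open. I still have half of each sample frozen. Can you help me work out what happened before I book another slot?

Most likely the radiodetector was still set for fluorine-18. A window around 511 keV would miss iodine-125, which I assume is your label, at about 27 to 35 keV, and loading a gradient may not reset it. Your counts, normal UV peaks and flat tracer stock all point to detection, so the frozen halves should be fine.

1. Before booking, compare the detector settings in Thursday's files with a successful run, or ask us to if the exports omit them. If they differ, load your complete method in a fresh session, with a window of roughly 15 to 80 keV.
2. If they match, check which channel was recorded and whether the previous group swapped the detector or rerouted flow after the UV cell. Restoring your usual configuration would fix either.
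3. If the trace shows no background counts at all, ask us to check the high voltage and signal cable, plus the scintillant pump if one is used.

Next time, inject diluted tracer first and thaw samples only once you see its peak. Thursday's traces probably can't be recovered, but the 60-day half-life costs you only about 8% a week. If the detector still won't respond, collect half-minute fractions and read them on your gamma counter, using the UV standards to identify the peaks.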